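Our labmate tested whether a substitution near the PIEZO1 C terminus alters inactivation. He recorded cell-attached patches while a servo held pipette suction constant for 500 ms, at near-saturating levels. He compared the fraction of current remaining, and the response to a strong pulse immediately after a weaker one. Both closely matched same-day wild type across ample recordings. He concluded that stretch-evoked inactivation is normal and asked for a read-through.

His conclusion stands. A wild-type decay is doubtful when it comes from poking, because the cell relaxes beneath the probe and deactivation can pass for inactivation. He used sustained suction, however, so no probe was involved, and his paired pulses already address adaptation of the patch. He should report the usual statistical comparison with wild type, keep the words "stretch-evoked," and move on. Evidence on how far the two stimuli disagree is mixed, and anyone extending his claim to indentation should check it directly. His present claim needs no further experiment.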